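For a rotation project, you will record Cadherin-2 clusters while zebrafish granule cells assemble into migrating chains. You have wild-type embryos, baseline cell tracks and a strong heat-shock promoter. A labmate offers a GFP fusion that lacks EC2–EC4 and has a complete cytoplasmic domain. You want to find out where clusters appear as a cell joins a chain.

1. Why might this fusion mislead you?

It resembles a dominant negative. Its tail probably competes for catenins, so healthy-looking cells might never migrate.

2. What should you build?

Keep the EC2–EC4 deletion and replace the tail with GFP, preserving the charged residues bordering the membrane. Sideways association with intact cadherin still localizes the protein.

3. How would you check it, given the sparse evidence?

Confirm that the brightest cells depart, form chains and travel like unlabeled neighbors, and that the reporter colocalizes and co-immunoprecipitates with differently tagged full-length cadherin.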